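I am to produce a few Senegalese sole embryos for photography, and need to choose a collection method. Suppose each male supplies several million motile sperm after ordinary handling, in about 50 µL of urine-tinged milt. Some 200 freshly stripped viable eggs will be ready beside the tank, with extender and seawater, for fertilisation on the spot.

The tiny volume is the obvious worry, but at roughly 1,600 motile sperm per egg I need only 320,000, far below the supply.

What gives me pause is the contaminant, since a sample left in contact with something reactive deteriorates with time. Urine probably activates sole sperm early, cutting motility and storage life, which is the reason for collecting directly into extender.

That loss matters when sperm are scarce, must keep, or are being scored. Mine will meet the eggs immediately, with a large surplus, and milt diluted just after collection can fertilise well when fresh. I only need some embryos.

So I'll collect in a dry syringe as usual, add four volumes of extender straight afterwards, mix with the eggs and activate with seawater.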